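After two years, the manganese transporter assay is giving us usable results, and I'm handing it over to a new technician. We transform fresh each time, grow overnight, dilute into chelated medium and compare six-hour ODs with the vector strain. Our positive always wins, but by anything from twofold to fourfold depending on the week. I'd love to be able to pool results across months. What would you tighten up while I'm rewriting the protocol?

I'd tighten the inoculum first, since overnight age and stored manganese both affect a six-hour OD. Fix the overnight duration, subculture to mid-log, wash twice in chelated medium and start at one measured OD, say 0.02.

Next, standardise the metals with one medium lot, aliquoted chelator, plasticware and a defined manganese addition.

Record a few full curves to check that six hours falls within exponential growth, and look at your old raw ODs. If the vector accounts for the swings, a small denominator is probably magnifying noise, and growth rates will pool better. Include plasmid-free and inactive-insert cultures once, reading every six minutes. If only the vector stalls or dips early, use the inactive insert as baseline, since empty vectors occasionally promote prophage lysis and inflate rescue.

Include the positive, your baseline and a manganese-replete condition every time, with three transformants each. Analyse growth rates or log ODs with run as a block, and do two runs alongside your technician to set acceptance ranges.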